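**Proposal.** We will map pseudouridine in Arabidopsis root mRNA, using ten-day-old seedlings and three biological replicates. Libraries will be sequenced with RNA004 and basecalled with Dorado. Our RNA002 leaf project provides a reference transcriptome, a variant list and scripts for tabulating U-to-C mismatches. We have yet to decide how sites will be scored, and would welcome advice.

**Review.** Some of these inherited tools measure an earlier platform's misreadings. A marker of that kind can disappear as accuracy improves, making its absence uninformative. On RNA004, even fully pseudouridylated positions can show very little U-to-C mismatch. I suspect the same in plant RNA, in which case the scripts would make roots look falsely poor in modification.

Findings vary between laboratories, so first check modified and unmodified oligonucleotides carrying a few Arabidopsis contexts. Do not require mismatch or add C calls to the modified count. At non-variant sites with at least 20 valid reads, take Dorado occupancy and subtract the rate for the same 9-mer in identically processed, unmodified in vitro transcripts. Retain sites reaching 20%, and budget for chemical mapping of root RNA before describing any as high confidence.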